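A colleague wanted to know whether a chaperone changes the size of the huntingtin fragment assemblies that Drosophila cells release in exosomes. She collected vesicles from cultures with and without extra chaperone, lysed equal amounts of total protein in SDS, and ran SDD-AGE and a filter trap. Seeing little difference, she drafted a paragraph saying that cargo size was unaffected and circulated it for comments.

Signals like these arise after two rounds of selection. SDS first dismantles assemblies that cannot withstand it. The agarose then resolves mainly long polymers, while the filter preferentially retains large aggregates. Samples with very different amounts of dimer or trimer can therefore look alike, and her conclusion applies only to large SDS-resistant material.

She should repeat the comparison with cross-linking ahead of lysis. The intact vesicles go into PBS, free of amines such as Tris, and are matched for huntingtin fragment, because equal total protein does not ensure equal cargo. Each 10 µL sample receives 5 µL of freshly diluted 0.015% glutaraldehyde, for a final 0.005%. After 15 minutes at 37°C, 1 µL of 1 M Tris-HCl, pH 8, ends the reaction. She can then denature in SDS sample buffer, separate on a 4–12% Bis-Tris gel, and wet-transfer everything, including the top, to PVDF for immunoblotting.

The essential addition is a culture expressing only soluble fragment, with both its lysate and its vesicles cross-linked. She should adjust the dose so that this lysate shows no multimers while oligomers are visible in test samples. The control vesicles may nevertheless smear, possibly from close packing, so she cannot count smearing alone as aggregation.

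Untreated aliquots and a vesicle marker will check loading. Bands that remain when vesicles are sonicated beforehand argue against an effect of confinement. Cross-linked donor lysates, at 10 µg of total protein, provide context but cannot stand in for vesicles.

Apparent band mass divided by apparent monomer mass gives an approximate subunit count. Her revised paragraph should compare monomer, discrete oligomer, and larger fractions over independent harvests, acknowledging that partial linking and bound partners, including the chaperone, can distort sizes. The approach has had little validation across proteins, which makes her controls important. Her SDD-AGE remains useful for long polymers, and any later claim about seeding will need particle counts.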